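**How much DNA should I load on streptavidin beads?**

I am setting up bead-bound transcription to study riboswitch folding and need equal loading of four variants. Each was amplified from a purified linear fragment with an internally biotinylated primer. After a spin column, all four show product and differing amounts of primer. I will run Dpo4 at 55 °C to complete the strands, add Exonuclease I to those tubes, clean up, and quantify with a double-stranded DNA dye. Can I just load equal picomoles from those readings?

You can, provided the readings represent full-length template, and your preparation may not deliver that. Dpo4 remains active when you cool to 37 °C. Leftover primers can then anneal through matches too short to hold at 55 °C and be extended into dimers. Exonuclease I needs single-stranded DNA, and you cannot rely on it getting there first. Dimers that survive cleanup will register with your dye, and those carrying biotin will occupy bead sites, possibly to a different extent for each variant.

Prepare the DNA this way:

1. Column-purify each reaction as soon as the 55 °C incubation ends. This is the decisive step, because primers cannot be extended once the polymerases and dNTPs are gone. A quick heat treatment will not do, as Dpo4 is thermostable.
2. Add ThermoPol or another compatible magnesium-containing buffer to 1X, and save an aliquot.
3. Add 0.5 µl of Thermolabile Exonuclease I per 100 µl of cooled sample, and incubate for 4 minutes at 37 °C.
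4. Keep the tubes on ice until the block is at 80 °C, then heat them for 1 minute.
5. Purify on fresh columns, wash twice, and elute in 10 mM Tris-HCl, pH 8.0.
6. Run the saved aliquots beside the final samples on native and denaturing gels. You want full-length DNA without primers or new short bands.
7. Quantify the clean samples, convert to picomoles using each template's length, and load equal amounts within the beads' capacity.

If a band appears between primer and template, gel-purify or remake that batch, since extra exonuclease is unlikely to help.

This advice rests on qualitative observations from one laboratory, and no safe primer concentration is known. Skip step 1 in future only if denaturing PAGE with SYBR Gold shows no primers after PCR. If you ever amplify from plasmid, you will still need gel extraction, because Exonuclease I leaves plasmid intact.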